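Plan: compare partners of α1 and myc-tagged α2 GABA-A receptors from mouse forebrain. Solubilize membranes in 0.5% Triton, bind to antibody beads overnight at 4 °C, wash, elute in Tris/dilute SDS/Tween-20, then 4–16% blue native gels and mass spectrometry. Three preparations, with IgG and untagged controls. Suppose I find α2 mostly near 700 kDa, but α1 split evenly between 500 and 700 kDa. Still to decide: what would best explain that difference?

Let's start with mass. A pentamer is roughly 250 to 300 kDa of protein, and bound detergent, lipid and dye can bring it near 500 kDa on these gels. We then need roughly another 200 kDa. Swapping α subunits or adding myc supplies only a few, whereas a neuroligin-2 dimer with GARLH/LHFPL4 is about the right size.

Could purification create the difference? Overnight binding gives complexes roughly 16 hours to dissociate, and SDS could strip partners, neither of which our negative controls would reveal. But we would need about half the α1 complexes to fall apart while α2 complexes mostly survive the same treatment. Tween takes dilute SDS into mixed micelles, weakening its action, and aggregation would more likely give smears than a shared discrete band. A large, selective artefact seems unlikely, and blotting a native gel of the starting extract would check it.

Our best explanation is therefore a real difference in partner association. Most α2 receptors occupy a larger synaptic complex, probably with neuroligin-2 and LHFPL4, while α1 receptors divide between that complex and pentamers lacking those partners. We should see those proteins enriched at 700 kDa in both purifications and scarce at 500 kDa. The even split describes the extractable receptors.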